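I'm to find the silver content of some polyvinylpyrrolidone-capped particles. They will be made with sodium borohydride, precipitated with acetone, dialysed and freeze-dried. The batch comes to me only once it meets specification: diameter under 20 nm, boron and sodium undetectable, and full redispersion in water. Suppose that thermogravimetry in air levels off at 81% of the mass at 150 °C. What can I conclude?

Damp powder is the obvious worry, but taking the mass at 150 °C as my reference deals with that. I would still be assigning a whole residue to one element, which overstates it whenever something else survives the furnace. With borohydride and acetone, that something can be sodium borate, which precipitates alongside the particles and makes the plateau merely an upper limit.

For that to happen, though, the salt has to be in the powder I load. Dialysis removes it, and any batch reaching me will already have been shown to lack both boron and sodium. Once the polymer has burned away, only metal is left. I'll run the usual programme and report 81% silver on a dry basis, with no correction.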